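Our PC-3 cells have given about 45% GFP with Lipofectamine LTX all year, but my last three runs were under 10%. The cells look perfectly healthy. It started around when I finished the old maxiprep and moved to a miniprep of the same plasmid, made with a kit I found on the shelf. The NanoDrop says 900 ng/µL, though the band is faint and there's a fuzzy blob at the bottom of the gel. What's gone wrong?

Your miniprep is probably mostly RNA, so you're transfecting far less plasmid than you think. The NanoDrop counts both, and a high reading with a faint band and a fuzzy blob at the bottom is the classic pattern. The RNase A in that kit's resuspension buffer has probably gone off or was never added.

Endotoxin from a standard miniprep could also contribute, as could nicked plasmid, but a fresh prep deals with all three. Here's what I'd do:

1. Measure the real DNA concentration with a dsDNA dye assay such as Qubit, or compare a linearized sample with a ladder band of known mass. I'd expect far less than 900 ng/µL. If the blob disappears after an aliquot is treated with RNase A, it's RNA.

2. Make an endotoxin-free midi or maxiprep from a freshly streaked colony, using an in-date kit with the RNase added. Check it by diagnostic digest, and run some uncut to confirm that it's mostly supercoiled.

3. Transfect the new prep alongside the miniprep under your usual LTX conditions. Include any trusted GFP plasmid you can borrow, which also lets you test the cells and reagent while your culture grows.

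4. If good DNA also gives under 10%, try a fresh tube of LTX (and PLUS reagent, if you use it), then test for mycoplasma and thaw an earlier passage.

If you need to transfect before the new prep is ready, treat the miniprep with DNase-free RNase A at about 100 µg/mL for 30 minutes at 37°C, clean it up on a column and measure it again. The cleanup matters because digested RNA still absorbs at 260 nm. Simply adding more of the current prep is unlikely to work well, since RNA competes with plasmid for the lipid.

Before that kit goes back on the shelf, add fresh RNase A to the resuspension buffer, date the bottle and move it to the fridge.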